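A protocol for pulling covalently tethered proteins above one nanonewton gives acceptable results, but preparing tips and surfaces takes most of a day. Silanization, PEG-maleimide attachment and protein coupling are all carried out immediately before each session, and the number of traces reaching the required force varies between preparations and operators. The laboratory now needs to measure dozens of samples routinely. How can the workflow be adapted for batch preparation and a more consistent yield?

Prepare tips and surfaces in batches up to a stable, storable stage, leaving only protein coupling for the measurement day. I would replace maleimide on the tips and surfaces with azide-DBCO chemistry, because maleimide hydrolysis makes reactivity depend on timing and handling.

1. Clean 20 to 30 levers and matching coverslips together by UV-ozone for 15 minutes, using a rack to standardize handling.
2. Coat them in one step with silane-PEG-azide, starting at about 1 mg/mL in dry toluene for 2 hours. Use single-use aliquots, since damp silane is a common source of variability.
3. Rinse, dry and store them under argon, desiccated, at −20 °C. Warm packs before opening.
4. Label each protein with DBCO-maleimide, remove the excess and freeze aliquots. A few hours at pH 8.5 to 9 between labelling and freezing, if tolerated, opens the succinimide ring and should strengthen the linkage. Repeated stretching also promotes opening, but a covalent tether breaks on its first pull, probably with the ring still closed.
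5. Couple at a fixed concentration, around 1 to 5 µM, for an hour or overnight at 4 °C. Spot several samples per coverslip so that one tip serves them all.

Qualify each batch with a covalently tethered reference protein, recording the fraction of single tethers exceeding 1 nN, and retest weekly to establish shelf life. Compare alkaline-treated and untreated protein once to check that the step helps.

If changing chemistry is impractical, store batches of aminosilanized parts under argon and add fresh NHS-PEG-maleimide on the day. If the proteins can be recloned, ybbR tags with Sfp and CoA surfaces avoid individual labelling. Both routes normally leave maleimide adducts, so try the alkaline soak on both tip and surface after thiol coupling.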